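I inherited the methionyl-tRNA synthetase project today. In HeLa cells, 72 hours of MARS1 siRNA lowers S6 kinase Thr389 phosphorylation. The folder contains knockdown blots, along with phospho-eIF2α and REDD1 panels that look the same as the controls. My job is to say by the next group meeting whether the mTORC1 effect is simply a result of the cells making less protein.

Nothing in this folder measures how fast they make it. Phospho-eIF2α covers one route to inhibition, and REDD1 abundance is synthesis divided by a degradation constant, either of which could shift over 72 hours. Cells with only a third of their normal translation could give these blots. I can't assume that of MARS1, since the evidence comes from other synthetases and is sparse.

So I'll pulse with [³⁵S]methionine/cysteine for two hours at the 72-hour point, in full medium, and count acid-precipitable label per cell. Wells pretreated for 30 minutes with 100 µM cycloheximide supply the background. I'll subtract that from both the MARS1 and non-targeting counts, then divide the first by the second. I also want an mTOR knockdown, because weaker mTORC1 signaling could itself cause some of any decline.

If there is a deficit, I'll bracket it with cycloheximide, and separately lactimidomycin, for the whole 72 hours with daily drug and medium changes. A similar fall in phosphorylated over total S6 kinase would keep translation as a plausible explanation. For now, my slide will say that synthesis was not measured.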